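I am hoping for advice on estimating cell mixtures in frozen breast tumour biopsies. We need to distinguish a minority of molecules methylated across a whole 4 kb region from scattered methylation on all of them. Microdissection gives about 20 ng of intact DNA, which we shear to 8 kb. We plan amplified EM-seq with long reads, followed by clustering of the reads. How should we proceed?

Your clustering depends most on how many original molecules span the region. With few, a minority pattern can vanish, or copies of one strand can resemble a subpopulation. Ordinary denaturation at 85 °C in 20% formamide tends to leave long libraries smaller and more duplicated, probably because heat severs templates. Deeper sequencing cannot bring those back.

1. Change that step first. Take the TET2/BGT-protected DNA off the beads in 6.6 µL and bring it to two-thirds formamide by adding 13.4 µL. Use 80 °C for 10 minutes, then ice immediately.
2. Make up the 100 µL APOBEC reaction in the same tube. The enzyme copes with this much formamide.
3. Purify, amplify with KOD One, and deplete short products.
4. Verify conversion with an unmethylated control, because undeaminated strands would mimic your methylated minority.
5. Collapse duplicates before clustering, and report each fraction with its count of unique spanning molecules.

The size of the gain is uncertain. Try both denaturations on expendable DNA with equal cycles, and count unique spanning reads at the same depth.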